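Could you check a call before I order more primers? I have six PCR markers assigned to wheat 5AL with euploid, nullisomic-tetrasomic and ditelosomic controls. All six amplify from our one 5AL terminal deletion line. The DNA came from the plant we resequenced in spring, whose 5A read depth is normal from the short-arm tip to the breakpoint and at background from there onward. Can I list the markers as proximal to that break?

Yes, list all six as proximal. Presence in one deletion line misleads when that line carries a reattached distal fragment too small to see by banding. For a stock characterized only under the microscope, you would therefore also require presence in lines with more distal breakpoints. Your resequencing has already settled this for the very plant you tested. A retained fragment would appear as an island of coverage beyond the break, and you have only background there. No extra lines are needed, so go ahead and order the primers.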